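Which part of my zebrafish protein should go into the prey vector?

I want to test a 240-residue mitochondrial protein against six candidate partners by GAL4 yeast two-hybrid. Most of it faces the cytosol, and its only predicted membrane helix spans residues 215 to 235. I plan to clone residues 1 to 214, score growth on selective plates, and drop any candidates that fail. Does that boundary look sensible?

Best answer: Trimming the helix is customary because the reporters are nuclear, but it can cost you real partners. The tail-anchored lettuce transcription factor LsNAC069 binds selectively in ordinary GAL4 tests when intact. Without its anchor region it loses those interactions, even ones confirmed in plant cells. My own guess is that this region supplies the contact surface or gathers the partners at a membrane. Your protein might behave similarly, so fuse the activation domain to the N-termini of both 1–240 and 1–214, blot for expression, and test them together before dropping any candidate.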